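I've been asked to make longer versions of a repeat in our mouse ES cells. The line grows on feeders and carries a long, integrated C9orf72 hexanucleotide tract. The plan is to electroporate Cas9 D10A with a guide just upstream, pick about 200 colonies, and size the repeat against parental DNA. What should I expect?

This relies on damage to one strand to make a repeat grow. That response can fail to carry over between motifs, and nobody knows why. At FXN, nicking may give no expansions, whereas an adjacent wild-type Cas9 break can lengthen about 3% of clones. Labs' results are mixed, so that needs checking by anyone working there.

For that trouble to reach me, though, I'd have to be borrowing the method for a different motif. Mine is C9orf72, the very repeat at which nicking works, and where cutting both strands often brings contractions and deletions.

Among clones that change, I expect roughly five expansions per contraction. I'll use the nickase as planned and check the lengths in the usual screen.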